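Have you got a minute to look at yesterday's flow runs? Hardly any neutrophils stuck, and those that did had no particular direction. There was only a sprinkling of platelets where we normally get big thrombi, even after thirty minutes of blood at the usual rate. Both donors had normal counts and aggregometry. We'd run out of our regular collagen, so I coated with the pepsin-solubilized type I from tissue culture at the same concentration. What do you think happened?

It's almost certainly the collagen. Pepsin removes the telopeptides, leaving collagen that forms fibrils poorly and supports much weaker platelet activation under flow than your usual fibrillar preparation. Without thrombi, neutrophils have little P-selectin to catch on and no local chemokine source to steer towards.

For the next run, these are your options, best first:

- Borrow or order fibrillar type I, such as Horm or Chrono-log. Ask whoever ran your aggregometry, as they probably have some. Use your usual recipe, or 100 to 200 µg/mL in the supplied diluent for an hour at room temperature, then block with 1% BSA. Mix gently and never freeze it.
- If you can't get any, neutralize the soluble collagen and incubate it at 37°C to form fibrils. Expect variable thrombi, so keep this for pilot work. Simply coating with more is unlikely to rescue it.

To confirm, run the same blood over fibrillar and soluble coatings side by side. You should see the difference in platelet coverage within five to ten minutes. If both fail, check that fibres are visible on the surface by phase contrast, then check the anticoagulant and actual pump output.

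Record yesterday's runs as coating failures and leave them out of the neutrophil analysis.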